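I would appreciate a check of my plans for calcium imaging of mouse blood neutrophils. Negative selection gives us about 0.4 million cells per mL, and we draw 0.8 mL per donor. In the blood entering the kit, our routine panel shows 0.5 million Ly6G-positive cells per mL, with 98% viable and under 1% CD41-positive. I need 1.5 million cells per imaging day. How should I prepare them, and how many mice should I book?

The figure that matters is that fewer than 1% of your starting neutrophils stain for CD41. When many mouse neutrophils carry platelets, negative selection tends to lose them, and depleting the donors' platelets beforehand can help. Yours are almost all free already, so an antibody injection would add bleeding risk with next to nothing to rescue. Your recovery agrees, since 0.4 divided by 0.5 is 80%.

Carry on with untreated animals. Bleed them terminally into your current anticoagulant, process the blood promptly, and run the kit as you do now. Count the cells before and after, and make your normal purity and viability checks before loading the dye.

Each donor should supply 0.4 million × 0.8, or 0.32 million cells. Dividing 1.5 million by that gives about 4.7, so book five mice per day. That leaves little slack, and a sixth is reasonable if your target does not already allow for short bleeds and the washes after dye loading.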